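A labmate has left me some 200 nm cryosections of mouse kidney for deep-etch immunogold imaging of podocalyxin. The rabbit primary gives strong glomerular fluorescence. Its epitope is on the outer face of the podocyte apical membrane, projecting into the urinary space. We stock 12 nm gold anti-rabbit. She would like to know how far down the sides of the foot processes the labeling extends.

Primary followed by gold secondary is the standard method, and its weakness is sparse labeling inside dense matrix, which bulky conjugates probably penetrate poorly. For a protein within the glomerular basement membrane, I would insert an unconjugated bridging antibody and use gold against that antibody's species.

This epitope, however, faces open urinary space. The gold has no basement membrane to cross, so two layers are the right choice. A bridge would add up to roughly 10–15 nm of offset and blur the boundary she wants to see.

I will refix, quench with glycine, and block in 2% BSA/PBS. The primary goes on overnight at 4°C. After washing, I will apply our gold anti-rabbit at about 1:15 for two hours at room temperature, wash again, and fix in 2% glutaraldehyde. A section without primary will show the background. Then I can measure particle positions along each foot process as usual.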